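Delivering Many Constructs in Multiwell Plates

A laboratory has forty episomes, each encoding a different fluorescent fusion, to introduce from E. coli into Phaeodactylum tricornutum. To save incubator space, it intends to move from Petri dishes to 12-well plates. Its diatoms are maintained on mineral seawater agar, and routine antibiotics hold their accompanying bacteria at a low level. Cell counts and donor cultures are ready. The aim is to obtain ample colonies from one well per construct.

In this format, the recipients grow and mate on one surface, which should contain 5% LB from the outset. Mineral agar seems sufficient for a photosynthetic organism, but growth with LB roughly doubles both cell yield and exconjugants per cell. A small resident bacterial population does not justify giving this up. These estimates rest on one strain grown for four days on ordinary plates, so verify them locally by mating equal numbers of cells raised with and without LB. Clean up heavily contaminated stocks before that comparison.

1. Autoclave 10 g agar in 450 mL water. Cool to 50°C, add 500 mL sterile L1 and 50 mL LB, and dispense into the wells.
2. Seed 4 × 10⁷ diatoms per well one day before mating. Up to four days of growth works similarly if the inoculum is halved for each additional day.
3. Incubate under lights at 18°C, and examine a sample for bacterial overgrowth.
4. Grow each donor to an OD600 of 0.8–1.0 and concentrate it a hundredfold. Overlay each lawn with 50 µL and let it dry.
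5. Hold the plates in the dark at 30°C for 90 minutes.
6. Allow two days of recovery in the light at 18°C. Stopping after one day sacrifices about two thirds of the colonies.
7. Transfer each well's cells to ½×L1 agar with 20 µg/mL phleomycin, provided this suits the marker. Expect roughly 150–250 colonies after 7–10 days.

Every construct should carry CEN6 and ARSH4 next to each other. Reserve one well for diatoms without donor and another for a vector without this maintenance region, which should yield at least a hundredfold fewer colonies. Finally, passage the chosen lines, test for surviving donors on LB at 37°C, and confirm the episomes by transforming extracted DNA into E. coli.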